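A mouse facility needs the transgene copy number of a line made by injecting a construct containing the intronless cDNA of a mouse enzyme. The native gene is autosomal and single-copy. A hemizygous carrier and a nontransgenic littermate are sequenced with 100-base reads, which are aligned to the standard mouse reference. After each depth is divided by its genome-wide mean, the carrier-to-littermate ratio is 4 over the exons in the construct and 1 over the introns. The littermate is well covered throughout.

Question 1. When does extra depth over exons alone leave the structure of a copy uncertain?

Answer. It does so when the copy has an unknown history and may be old. A complete duplicate can retain conserved exons while its introns diverge until short reads fail to align, so it resembles a retrocopy. Long reads then help, with genomic alignment to reveal introns and a separate splice-aware pass to find joined exons.

Question 2. Does that uncertainty affect these mice?

Answer. It does not, because the added copies came from an intronless cDNA. They never had the gene's introns, so there are no diverged versions to overlook. The intron ratio of 1 reflects the two native alleles, and no further sequencing is needed to explain it.

Question 3. What copy number should the facility report?

Answer. The ordinary depth calculation applies. With n added copies, the exon ratio is R = (2 + n)/2, so n = 2R − 2. A ratio of 4 gives about six transgene copies, and the littermate's good coverage makes the denominator trustworthy.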